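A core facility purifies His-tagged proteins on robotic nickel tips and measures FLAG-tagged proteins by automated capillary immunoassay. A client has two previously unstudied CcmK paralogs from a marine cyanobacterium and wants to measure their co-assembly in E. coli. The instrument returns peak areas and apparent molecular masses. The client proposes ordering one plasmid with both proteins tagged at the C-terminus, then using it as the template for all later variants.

The design follows from what produces a peak. After background subtraction, the FLAG area is approximately S = k × B × r, where B is recovered bait, r is partner carried per bait, and k is the detection response. The client cares about r, but measures the product.

Tags can change that product without any change in the natural proteins' compatibility. Synechocystis CcmK4 appears to be proteolysed when tagged C-terminally, and same-end tagging weakens its signal with CcmK3. That pair works best with N-terminal His on CcmK4 and C-terminal FLAG on CcmK3. A different detector cannot restore complexes that were never recovered. The evidence is qualitative and the same-end effect is unexplained, so the marine pair needs its own screen.

1. Because B depends on protein condition, express each subunit alone with a short tag at either end, and look for insolubility and extra species. Keep insoluble subunits, since co-expression may rescue them.
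2. Because S depends on both tags together, co-express all four combinations of positions in parallel. This is the decisive step. Start with a separate T7 promoter and terminator for each gene, growth at 37°C, and 0.2 mM IPTG for three to four hours.
3. Because k is unknown, co-express His-tagged and FLAG-tagged copies of the bait. Their peak shows what efficient mixing produces on this instrument.
4. Because S vanishes when B does, measure bait in every eluate, for example on a stained gel. An aggregating partner can remove otherwise soluble bait, and such an eluate cannot establish incompatibility.
5. Because variants need room to show a loss, select the arrangement with intact, abundant bait and the strongest partner peak. Only then order the variants.

To confirm that both proteins occupy one hexamer, isolate that species by native mass spectrometry and dissociate it into monomers. Incorporation into native shells remains a separate question.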